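A fainter band after proteasome inhibition might suggest that the proteasome never degraded that protein. But prolonged, high-dose MG132 can deplete the messenger RNA of an introduced gene, by an unknown mechanism, and mask any protein spared. In general, a product's level reports one step faithfully only while the treatment leaves the other steps alone.

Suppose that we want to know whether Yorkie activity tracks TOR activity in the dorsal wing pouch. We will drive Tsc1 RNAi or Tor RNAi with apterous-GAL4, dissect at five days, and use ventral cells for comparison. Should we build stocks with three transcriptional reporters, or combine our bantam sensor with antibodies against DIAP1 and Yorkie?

Changing TOR, like blocking the proteasome, touches many steps at once. With MG132 the overlooked step is RNA supply, whereas for DIAP1 it appears to come after transcription. The quicker option would probably suggest that TOR restrains Yorkie, from both directions.

Build the stocks. High TOR lowers DIAP1 protein and bantam activity with no detectable loss of Yorkie function. Low TOR makes pouch Yorkie more nuclear and less phosphorylated, although its target binding and output decrease.

1. Score fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, checking that Yorkie knockdown lowers each.
2. Interpret DIAP1, bantam, localisation and S168 phosphorylation only beside those results.
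3. Where they disagree, immunoprecipitate chromatin from 150–200 discs per genotype, including IgG, unrelated-locus and knockdown controls. Expect just two- to threefold enrichment at diap1 in normal discs.
4. Claim reduced Yorkie activity only when the reporters fall, preferably with lower occupancy and unchanged unrelated genes.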